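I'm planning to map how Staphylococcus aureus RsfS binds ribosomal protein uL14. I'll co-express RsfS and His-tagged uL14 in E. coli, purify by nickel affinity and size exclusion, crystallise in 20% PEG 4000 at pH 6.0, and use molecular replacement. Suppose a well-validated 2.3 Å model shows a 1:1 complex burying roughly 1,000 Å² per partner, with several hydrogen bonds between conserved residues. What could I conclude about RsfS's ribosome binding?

You could conclude that RsfS binds uL14 directly, and that you have very probably mapped its main contact with the ribosome, down to the residues involved.

Could taking uL14 off the ribosome and crystallising it give you a false interface? That would need uL14 to change shape, or a packing contact to pass for the real one. But uL14 is a compact, independently folded protein, with much of its surface exposed on the intersubunit face of the 50S. Your complex would also have formed in cells and survived two columns before reaching a crystal. And roughly 1,000 Å² per partner, with hydrogen bonds between conserved residues, is what I'd expect of a specific interface, while packing contacts are usually smaller and poorly conserved. So I'd trust it.

From there, superimpose your uL14 on its counterpart in a 70S structure to place RsfS. Since uL14 helps form bridges to the small subunit, I'd expect RsfS to clash with the 30S, which would explain how it keeps the subunits apart.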